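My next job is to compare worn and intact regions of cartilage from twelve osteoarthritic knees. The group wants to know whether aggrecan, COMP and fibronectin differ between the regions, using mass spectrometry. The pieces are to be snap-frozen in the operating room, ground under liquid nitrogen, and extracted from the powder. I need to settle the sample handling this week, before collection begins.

First I should ask whether anything could change these samples between the knee and the extraction tube. With this tissue, the familiar trouble comes from isolating chondrocytes. Cells that stay alive through a night in collagenase alter their expression and end up with something like a hundred times more HMOX1 than cells fixed before digestion. If I needed isolated cells to learn what they contained in the joint, I would lightly fix the cartilage first.

But my samples go from frozen tissue to powder to extract. There is no warm incubation in which living cells could respond, and all three targets are matrix proteins, so I have no reason to isolate cells. Paraformaldehyde would have nothing to prevent here, and its crosslinks could make extraction harder.

What the job needs is ordinary consistency. I will label both regions from each knee, freeze them promptly, keep them cold while grinding, and process each pair together. I am going ahead with frozen, unfixed cartilage as proposed.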